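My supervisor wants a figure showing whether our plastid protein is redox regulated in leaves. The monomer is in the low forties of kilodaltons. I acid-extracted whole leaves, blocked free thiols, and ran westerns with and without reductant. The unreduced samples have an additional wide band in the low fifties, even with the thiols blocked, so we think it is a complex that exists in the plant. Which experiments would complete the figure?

What stands out is a wide band in the low fifties from whole leaves. That is where RbcL, the large chain of Rubisco, runs, and nonspecific detection of it can be stronger in unreduced samples. Losing the band with reductant thus does not show that it is your protein. Blocking thiols guards against oxidation during handling, but tells you nothing about what the antibody binds.

I would work in this order.

1. Keep your trapping procedure, and prepare each reduced and unreduced pair from a single extract.
2. Image total protein on the membrane and align it with the western. If your band traces RbcL, regard it as background until shown otherwise.
3. Add an unreduced knockout lane, which is the most valuable control. A band still present there belongs to something else. Where there is no knockout, use Rubisco depletion, or compare an unrelated antibody, preimmune serum and a no-primary blot, always without reductant.
4. Ask whether the monomer fades as the upper band appears. An unchanged monomer argues against a major complex, bearing in mind that different forms can blot unequally.
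5. Look closely at the monomer for a faster companion that reduction removes, the usual sign of an intramolecular disulfide. For a stromal protein, see whether it increases after darkness or an hour of roughly 50 mM infiltrated peroxide, and decreases with 5–10 mM DTT. Replacing the cysteines should abolish the shift.
6. Examine the full blot at high sensitivity. RbcL would not account for bands well away from it. Measure overall abundance on reducing gels, which are cleaner.

Support for this RbcL behavior is narrow and its size is unknown, so your own controls must settle it. A genuine complex might share the position. Until you show that the band contains your protein, label it as possible RbcL background, which leaves redox regulation an open possibility.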